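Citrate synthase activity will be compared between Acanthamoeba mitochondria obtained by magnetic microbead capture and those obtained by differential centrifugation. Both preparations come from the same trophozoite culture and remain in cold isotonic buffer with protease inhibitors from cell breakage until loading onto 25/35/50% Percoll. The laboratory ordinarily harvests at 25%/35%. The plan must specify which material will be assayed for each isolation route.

Harvest both preparations at the 25%/35% interface, as the laboratory normally does. A different position would be expected if intact mitochondria were digested with proteinase K before loading. That treatment can send them down to 35%/50%, apparently by severing links to buoyant pieces of other organelles. These samples stay cold and inhibited up to the gradient, with no digestion step, so that cause is absent. Microbeads by themselves do not move the mitochondria to another interface.

The work will proceed as follows.

1. Combine equal volumes of Percoll stock and double-strength buffer to make 50% Percoll in 0.28 M sucrose. Prepare the 35% and 25% solutions from it using isotonic buffer.
2. Build one gradient for each isolation route, with 2 mL of 50% at the bottom, 2 mL of 35% above it, and 4 mL of 25% on top.
3. Apply similar amounts of gently resuspended protein to the two tubes. Centrifuge them together for one hour at roughly 42,000 g and 4 °C in a swinging-bucket rotor.
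4. Pierce each tube at the boundary between the top and middle layers, and draw about 2 mL into a syringe.
5. Wash the harvest by adding 12 mL of isotonic buffer and centrifuging for 10 minutes at 15,000 g. Take up the pellets in equal volumes.
6. Measure total protein and citrate synthase activity under identical conditions. Report activity per milligram of protein, together with the proportion of loaded activity recovered.

Routine quality control will consist of blots for mitochondrial and contaminant markers, because foreign protein lowers specific activity even when the enzyme itself is unchanged. The comparison will be repeated with independent cultures and analyzed as pairs within each culture. Neither an extra control gradient nor a separate collection position is needed for the bead-captured sample.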